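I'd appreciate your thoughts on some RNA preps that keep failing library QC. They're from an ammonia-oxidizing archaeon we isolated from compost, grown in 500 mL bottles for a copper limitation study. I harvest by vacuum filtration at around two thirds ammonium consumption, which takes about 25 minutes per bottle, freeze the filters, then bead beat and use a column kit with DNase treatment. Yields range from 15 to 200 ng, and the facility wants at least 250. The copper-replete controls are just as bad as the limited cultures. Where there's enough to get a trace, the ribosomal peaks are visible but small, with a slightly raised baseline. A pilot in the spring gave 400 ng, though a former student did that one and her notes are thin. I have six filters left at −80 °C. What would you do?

My best bet is that you're losing RNA during lysis and recovery from the filter, with some degradation on top. At even 10⁷ cells per mL, 500 mL should be able to give more than 250 ng, and the poor controls argue against copper being the cause. Keep the six filters frozen while you test on spare replete culture.

These are the causes I'd consider, in order:

- Extraction may be inefficient, because membranes can cushion the beads and retain lysate. Put the frozen filter straight into TRIzol, cut it up, and beat with 0.1 mm beads for two 30 second bursts, cooling between. After phase separation, precipitate with glycogen or use a low-input column, treat with DNase and elute in about 15 µL.
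- Cells may be passing through the filter, as small archaea can get through 0.22 µm and especially 0.45 µm pores. Count cells in the culture and filtrate, and switch to 0.1 µm if many escape.
- The slow harvest may be degrading RNA, and it can also shift expression. Split each bottle across several filters, aim for about five minutes, and freeze in liquid nitrogen as soon as the liquid clears.

To separate these in a day or two, divide one culture among matched filters and compare your current method with TRIzol in duplicate, checking the filtrate as you go. Also run a known amount of good RNA through your kit and DNase step. Poor recovery or smearing there points to cleanup losses or RNase. Quantify by Qubit and use a Pico chip, since small peaks may just reflect low loading. If you can reach the former student, ask which membrane, volume and lysis she used.

Once a method works, try it on one stored filter before the rest. If yields stay short, ask about a low-input library prep, as many accept 10 to 100 ng, with rRNA depletion suited to your archaeon. Otherwise, regrow and pool two or three bottles per replicate, processing both treatments identically.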